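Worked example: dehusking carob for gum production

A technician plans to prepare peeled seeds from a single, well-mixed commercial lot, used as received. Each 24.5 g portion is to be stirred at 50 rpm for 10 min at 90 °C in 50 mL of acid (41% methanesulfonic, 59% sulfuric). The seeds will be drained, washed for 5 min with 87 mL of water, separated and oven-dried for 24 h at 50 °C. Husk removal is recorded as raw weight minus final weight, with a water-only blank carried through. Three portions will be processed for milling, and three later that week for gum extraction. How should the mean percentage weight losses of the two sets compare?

The two means should be about the same, differing only by ordinary portion-to-portion scatter.

Both sets come from one well-mixed lot and receive the same acid treatment, wash and drying. Milling and gum extraction happen after the final weighing, so they cannot affect it. At roughly 0.2 g per seed, each portion holds over a hundred seeds, enough to average out much of the variation in size and coat thickness.

The seeds are weighed as received but finish oven-dried, so the recorded loss includes moisture as well as husk. Could that separate the sets? Their starting moisture would have to change appreciably between sessions, and carob seeds have hard, nearly impermeable coats that exchange very little water over a few days of ordinary storage. Moisture therefore contributes about equally to both means.

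For each portion, the percentage loss is 100 × (24.5 − final weight in grams)/24.5. The six values can be treated as replicates of the same peeling process.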